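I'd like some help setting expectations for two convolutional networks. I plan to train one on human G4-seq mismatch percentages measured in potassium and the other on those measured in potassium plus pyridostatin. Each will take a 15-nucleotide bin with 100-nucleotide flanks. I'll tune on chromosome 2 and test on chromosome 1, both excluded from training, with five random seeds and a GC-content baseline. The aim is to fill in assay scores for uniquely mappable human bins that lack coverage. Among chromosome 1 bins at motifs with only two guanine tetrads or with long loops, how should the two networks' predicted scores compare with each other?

Each network will learn what its own assay reports, so I would start with the chemistry. G4-seq mismatches rise when a folded quadruplex stalls the polymerase. Two-tetrad and long-loop motifs are often only marginally stable in potassium, and pyridostatin stabilises many of them enough to cause stalling. Their training labels should therefore be higher with the ligand.

If the comparison came out wrong despite consistent seeds and a clear win over the GC baseline, I would first suspect that the networks had learned the strong canonical motifs and pulled weaker ones towards background. Good chromosome-wide accuracy could conceal that. To erase the difference, though, the pyridostatin network would have to miss an abundant class of motifs that supplies much of its extra signal. Your 215-nucleotide input comfortably holds most such motifs, so some compression of the gap is plausible, but its disappearance is unlikely. Comparing predicted and measured differences within those chromosome 1 classes would show how much occurs.

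The other step your controls cannot see is the move from covered to uncovered bins. If coverage were lost mainly at extreme sequences unlike anything in training, test accuracy would flatter the imputation. Restricting the work to uniquely mappable human sequence limits that problem, and it does not affect the ordering on your test bins. Since you want assay scores, the ligand's stabilisation of structures that might not fold in cells is part of what you should predict.

Expect the potassium-plus-pyridostatin network to give higher scores on average at both two-tetrad and long-loop motifs, when both outputs are expressed as mismatch percentages. The potassium network should put many of them at low or modest values. The gap will vary, narrowing where a motif barely folds even with ligand or already stalls strongly in potassium. Your plan suits that aim.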